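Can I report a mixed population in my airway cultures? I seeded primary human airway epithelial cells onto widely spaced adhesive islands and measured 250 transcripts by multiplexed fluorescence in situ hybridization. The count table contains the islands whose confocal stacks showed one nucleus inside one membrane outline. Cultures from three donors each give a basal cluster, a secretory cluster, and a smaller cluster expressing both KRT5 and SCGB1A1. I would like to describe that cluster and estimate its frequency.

Yes, you can analyze it as you would any other cluster.

The time to distrust this pattern is when dissociated epithelium goes into droplets and nobody sees what each barcode contains. Neighboring cells can remain joined even after sorting, and estimated doublet rates may climb to roughly 30% despite modest loading. In that setting, you would test the cluster against a synthetic average of its two parents before giving it a name.

Your table includes only islands with one nucleus and one membrane outline, inspected in three dimensions. An attached pair would not have qualified, and the spacing leaves no adjacent cell whose transcripts could be assigned to the wrong owner. You already have the direct observation that a droplet result would need, so proceed normally.

1. Apply your usual filters for focus, cell integrity, and total spot count.
2. Use the negative control probes to establish background, and confirm that both markers exceed it in the cells concerned.
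3. Normalize consistently across donors, and check that the cluster is not confined to one slide edge or imaging batch.
4. Compare it with the basal and secretory clusters across the panel. Look for several genes from each program, and note proliferation markers if you included them.
5. For each donor, divide the number of cells in the cluster by the number passing quality control. Report all three fractions, treating the donor as the replicate.
6. Show representative images with the nucleus, membrane, and both transcripts visible together.

There is no reason to run a doublet classifier here. A real cell partway between two states can resemble their average, so such a filter could delete the cells you want to describe.

I would label them "basal and secretory co-expressing cells." State that the frequency applies to your culture conditions, and leave claims about what they become until you have followed their fate.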